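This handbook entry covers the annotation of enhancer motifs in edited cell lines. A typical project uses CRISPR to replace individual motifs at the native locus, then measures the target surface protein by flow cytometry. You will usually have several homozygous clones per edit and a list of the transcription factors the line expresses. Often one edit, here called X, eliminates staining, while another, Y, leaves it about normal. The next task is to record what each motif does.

1. Record both roles as unresolved until you have the XY double edit. X may recruit an activator, or it may protect the enhancer from a repressor at Y. Both arrangements give a negative X clone and a nearly normal Y clone. Knocking down the X factor cannot separate them, because staining falls either way.

2. Choose partners for X among motifs whose edits do little and whose factors are in the same cells. Favor factors that repress elsewhere. Include edits that slightly lower staining, since these can also conceal repression.

3. Check each replacement against predicted and footprinted sites, so that you do not remove a neighboring input by accident.

4. Introduce Y into the negative X background. This is the decisive step, because a blocked repressor shows its effect only after its blocker is gone.

5. Run parental, X, Y and XY cells together, using independent clones. Subtract background and normalize to reference cells stained in the same tube. Rescaling each sample to its brightest cells would erase the differences you need.

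6. Compute Y minus parental, and XY minus X, to measure the same edit in both contexts. A first value near or just below zero with a clearly positive second indicates counter-repression: Y represses and X prevents it. X might also activate. Two positive values indicate an ordinary repressor opposing an activator. No rescue leaves X a plausible activator, with other repressors untested.

7. Overexpress the candidate Y factor in all four genotypes and compare with vector controls. Counter-repression predicts added repression in X, wherever signal remains to be measured, and none in XY. A response that survives the Y edit is probably indirect.

8. Assign roles to sequences until independent evidence identifies the proteins. The evidence behind this procedure is narrow and does not establish how often such blocking occurs, so let your own double edit decide.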